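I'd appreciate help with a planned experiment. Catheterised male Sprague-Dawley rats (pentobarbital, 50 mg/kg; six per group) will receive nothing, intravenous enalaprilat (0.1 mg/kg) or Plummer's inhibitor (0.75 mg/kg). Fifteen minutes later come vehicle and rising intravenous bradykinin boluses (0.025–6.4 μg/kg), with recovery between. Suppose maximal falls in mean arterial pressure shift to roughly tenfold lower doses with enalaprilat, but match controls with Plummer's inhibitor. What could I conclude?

Your negative result depends on Plummer's inhibitor remaining active, and its thiol can oxidise or bind plasma proteins. However, 0.75 mg/kg is about 3 μmol/kg, giving roughly 10–15 μM initially in extracellular fluid, against nanomolar potency for carboxypeptidase N. Nearly all would have to disappear, which is unlikely with fresh solution, although a plasma activity assay after the last bolus would confirm coverage. Appreciable ACE inhibition by that thiol should have shifted the curve, and you see no shift.

Pentobarbital blunts reflexes, and enalaprilat may lower baseline pressure, changing the size of the falls. Neither is likely to mimic a tenfold dose shift, particularly if it holds for percentage falls. Bradykinin adsorption to catheters and flush effects should be shared across groups.

You could reasonably conclude that ACE (kininase II) strongly limits the hypotensive effect of intravenous bradykinin, while carboxypeptidase N (kininase I) contributes little when ACE is active. That fits the extensive first-pass destruction of bradykinin by pulmonary ACE. The shift shows greater apparent potency, without establishing a larger maximum or tenfold slower breakdown. Testing for a backup role of carboxypeptidase N would require both inhibitors together.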